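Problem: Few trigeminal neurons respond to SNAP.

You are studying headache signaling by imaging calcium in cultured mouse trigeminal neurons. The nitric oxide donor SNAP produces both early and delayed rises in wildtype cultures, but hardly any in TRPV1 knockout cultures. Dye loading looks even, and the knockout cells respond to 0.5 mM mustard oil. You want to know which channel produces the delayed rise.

Do not credit TRPV1 yet. Deleting it can nearly eliminate TRPA1's delayed SNAP response while strong mustard oil still works. Give wildtype cells 1 µM BCTC to block TRPV1, or 100 µM AP-18 to block TRPA1, three minutes before SNAP. If only AP-18 removes the delayed rise, suspect weakened TRPA1 in the knockout, and try restoring it by activating PKA and PLC. Evidence is limited to dorsal root ganglion cultures, labs differ, and lidocaine and hemin responses often persist. Pilot your agonist in each genotype, recording amplitudes and responder counts.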